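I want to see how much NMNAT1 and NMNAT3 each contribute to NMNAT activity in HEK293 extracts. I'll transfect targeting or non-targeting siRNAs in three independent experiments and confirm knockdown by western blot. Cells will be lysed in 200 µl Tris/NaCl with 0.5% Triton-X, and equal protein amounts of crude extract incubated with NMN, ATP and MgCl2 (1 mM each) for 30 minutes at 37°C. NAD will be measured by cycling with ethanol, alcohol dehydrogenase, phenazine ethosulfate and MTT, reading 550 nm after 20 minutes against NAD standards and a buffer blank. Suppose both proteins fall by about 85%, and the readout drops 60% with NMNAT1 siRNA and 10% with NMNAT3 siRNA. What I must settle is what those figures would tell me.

Let's start with what turns the MTT purple. Cycling counts all NAD and NADH, including what the extract brought in, and our buffer blank doesn't subtract that. Could it explain the pattern? As rough estimates, extracts carry a few nanomoles of NAD per milligram, while 30 minutes with millimolar substrates should make several to tens. Background could therefore be noticeable, but to create a 60% drop it would have to dominate the signal and collapse after knockdown, which is unlikely. A constant background, including direct MTT reduction, shrinks both percentage drops equally and preserves their ratio.

Next we allow for incomplete knockdown. Assuming a linear assay and activity proportional to protein, 60/0.85 gives about 70%, and 10/0.85 gives about 12%. That leaves roughly 18% for NMNAT2, background and error together.

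So we can read NMNAT1 as the dominant contributor, supplying roughly 70% of the activity or somewhat more, and NMNAT3 as a minor one, around a tenth, although a 10% drop may be indistinguishable from zero. Subtracting a no-NMN reaction for each extract would sharpen those figures. They describe extract activity under these assay conditions, so NMNAT3 could still matter locally in intact cells.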